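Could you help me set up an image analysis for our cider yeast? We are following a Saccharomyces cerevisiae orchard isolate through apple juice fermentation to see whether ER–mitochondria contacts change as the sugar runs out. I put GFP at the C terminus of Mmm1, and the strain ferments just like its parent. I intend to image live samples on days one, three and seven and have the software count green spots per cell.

Change the strain before you start: tag native Mdm12 at its C terminus and add a red mitochondrial matrix marker. Have the software count spots touching mitochondria, slice by slice.

Mmm1 fusions like yours leave roughly a fourth of laboratory yeast cells with off-mitochondrial clusters lacking other ERMES components. Good fermentation and plausible totals cannot rule these out. Their frequency in cider yeast is not established, so if you retain Mmm1, check each spot against the red channel and record the proportions of spots discarded and cells affected on every sampling day.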